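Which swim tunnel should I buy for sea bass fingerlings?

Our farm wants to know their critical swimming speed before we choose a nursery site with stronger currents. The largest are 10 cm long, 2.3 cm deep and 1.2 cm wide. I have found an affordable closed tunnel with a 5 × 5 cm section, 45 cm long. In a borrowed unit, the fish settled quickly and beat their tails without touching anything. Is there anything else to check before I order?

You could end up rating your fish a fifth or so slower than they are. Their cross-section is A = π × 2.3 × 1.2 / 4, about 2.2 cm², so they block nearly 9% of that tunnel. The familiar 10% allowance is too generous. Flow accelerates around the body, and fish can shift to quicker beats and bursts well before their tails reach a wall. Most of the error survives the usual blocking correction.

Shop for a side of √(A/b), where b is the blocked fraction. Rounding up, that is 11 cm at 0.02, which I would choose for a siting decision. On a tight budget, 7 cm keeps you under 0.05. Your length is fine, as you need four body lengths, or 40 cm.

These limits are borrowed from young carp, and 5% is only precautionary. If you go compact, run bass of equal size in it and in a tunnel near 2%, calibrating both and keeping the increments and stopping rule identical. Film from above too, watching for repeated surges and tail beats that get faster without getting wider.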